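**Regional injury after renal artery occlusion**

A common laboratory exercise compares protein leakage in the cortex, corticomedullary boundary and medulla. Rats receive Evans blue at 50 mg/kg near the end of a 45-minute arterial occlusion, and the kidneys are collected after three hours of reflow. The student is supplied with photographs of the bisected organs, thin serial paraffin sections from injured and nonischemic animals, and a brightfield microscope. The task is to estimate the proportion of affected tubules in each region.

Make this estimate by albumin immunohistochemistry. Counting blue tubules can miss nearly all leakage, since escaped dye may be invisible in thin sections even from a deeply blue organ. For each region, calculate 100 × positive tubules / tubules examined. Accept luminal or diffuse cytoplasmic staining, and disregard vessels and small reabsorption droplets. Quench endogenous peroxidase and include a no-primary control. Reserve the dye for judging gross leak in photographs and identifying newly arrived blood in unstained sections. Support for this discrepancy is limited, so confirm it on neighboring sections.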